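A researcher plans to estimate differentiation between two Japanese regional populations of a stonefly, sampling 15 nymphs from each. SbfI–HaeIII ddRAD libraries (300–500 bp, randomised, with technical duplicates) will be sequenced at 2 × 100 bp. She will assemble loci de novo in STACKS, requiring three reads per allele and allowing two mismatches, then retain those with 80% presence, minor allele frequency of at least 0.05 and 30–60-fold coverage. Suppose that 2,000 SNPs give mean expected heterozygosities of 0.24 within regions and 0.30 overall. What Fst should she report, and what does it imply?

She should report an Fst of about 0.20, calculated as (Ht − Hs)/Ht = (0.30 − 0.24)/0.30. About 20% of the gene diversity at these SNPs lies between the regions and 80% within them. This is substantial differentiation, consistent with restricted gene flow, as is plausible for a weakly flying insect tied to streams. She should name the estimator as Nei's Gst form, since other pairwise estimators give larger values from the same data, and add a confidence interval by bootstrapping over loci.

Could the assembly thresholds have produced this figure by splitting alleles or merging loci? They would have to affect a large fraction of the retained SNPs, which is unlikely. At 30–60-fold coverage, each allele in a heterozygote receives roughly 15–30 reads, far above the minimum of three. Two mismatches in about 100 bases accommodate most allele pairs within a species, and loci that split by region tend to fail the 80% presence filter, which would if anything slightly lower Fst. Merged paralogues tend to have excess depth, so the coverage ceiling removes many of them. Residual errors also tend to move both heterozygosities in the same direction, affecting their ratio less than either value.

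With randomised libraries, duplicates to measure genotyping error and 2,000 SNPs from 15 nymphs per region, she has good grounds to describe the two populations as clearly genetically differentiated.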